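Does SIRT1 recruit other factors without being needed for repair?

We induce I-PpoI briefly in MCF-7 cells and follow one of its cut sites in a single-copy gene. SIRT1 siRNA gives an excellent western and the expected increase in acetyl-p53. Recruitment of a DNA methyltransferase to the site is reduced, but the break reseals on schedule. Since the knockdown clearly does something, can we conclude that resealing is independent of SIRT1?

Best answer: None of your measurements shows how much SIRT1 is at the break. Total protein and acetyl-p53 describe the whole cell, whose remaining SIRT1 could still gather at a cut. Losing the methyltransferase does not settle it, because recruitment and resealing may need different amounts.

Do ChIP for SIRT1 and its substrate mark H4K16ac before induction, at its end and across repair, out to about a day. Include IgG, total histone and a distant locus, and put your primers beside the cut so unrepaired DNA counts. Use identically transfected non-targeting cells to choose the times, with matching antibodies and comparable cutting.

For each time, take percent input minus IgG and divide the knockdown value by the control value, provided the control is clearly above background. That gives residual occupancy. Read it alongside H4K16ac per total histone.

If SIRT1 turns up late and acetylation then falls, it is probably still working there. That would leave the requirement open, without proving that SIRT1 drove resealing. Try a catalytic inhibitor or knockout, and claim independence only if resealing stays normal while local activity is demonstrably suppressed.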